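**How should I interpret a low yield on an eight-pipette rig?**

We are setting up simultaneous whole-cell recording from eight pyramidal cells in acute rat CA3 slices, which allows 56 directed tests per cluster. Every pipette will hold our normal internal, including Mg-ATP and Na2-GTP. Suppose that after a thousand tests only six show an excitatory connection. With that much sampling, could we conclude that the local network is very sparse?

**Best answer:** No, because more sampling cannot recover silent connections. In sequential paired recordings from rat CA3 slices, pipette ATP and GTP hide most pyramidal-to-pyramidal connections: detection is below 1% with them and around 4% without, itself a lower bound.

That effect is not established for rigs patching many cells at once, so check yours. Alternate normal internal and internal lacking both nucleotides between slices from the same rats, test hundreds of pairs per solution, and score blind. A clearly higher nucleotide-free rate indicates masking. Until then, quote a detection rate with your recipe and leave out "sparse".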